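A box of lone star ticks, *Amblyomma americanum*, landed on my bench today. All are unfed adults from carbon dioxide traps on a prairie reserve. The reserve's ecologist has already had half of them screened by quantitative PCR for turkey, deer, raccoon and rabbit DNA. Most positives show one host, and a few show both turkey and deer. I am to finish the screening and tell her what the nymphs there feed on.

Ordinarily I would score each positive as the latest meal and give mixed ticks to the stronger signal, but that assumes the earlier meal has faded away. In *Ixodes ricinus*, larval host DNA can last through two molts and may be detected about as often as nymphal host DNA, sometimes alone. My species also feeds as both larva and nymph, so a turkey-only adult could reflect either meal. Signal strength cannot date it.

I will run each extract in triplicate, since an aliquot can miss scarce template, and record positives as "larval or nymphal meal, stage unresolved." Turkey plus deer may be two real meals, so both stay if the blanks are clean and the assays do not cross-react. Three hosts would make me investigate contamination or interrupted feeding. For her actual question, I need nymphs collected from animals.

Support for this carryover is limited, varies between labs, and may not extend to my species. I can check by testing adults reared on different known hosts at each immature stage.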